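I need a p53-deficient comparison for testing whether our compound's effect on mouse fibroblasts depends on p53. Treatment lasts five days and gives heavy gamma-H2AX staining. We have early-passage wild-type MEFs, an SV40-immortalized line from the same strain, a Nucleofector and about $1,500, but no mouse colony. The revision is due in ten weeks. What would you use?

I would knock out Trp53 in your early-passage MEFs by nucleofecting Cas9 RNPs. The SV40 line is an unreliable negative because five days of heavy damage can activate p53 that escapes large T, and T antigen also disables the Rb family.

Buy Cas9, two synthetic guides against the DNA-binding domain and a control guide, which should leave money for reagents and antibodies. For each guide, start with about 200,000 cells, 40 pmol Cas9 and 100 pmol guide in a 20 µL reaction, choosing the program with a GFP test. Keep the two knockouts as independent pools. If editing is incomplete, about a week in 10 µM nutlin-3 enriches for p53 loss. Wash it out several days before testing.

Confirm editing by Sanger sequencing, and check that p53 and p21 induction are lost after doxorubicin and after your compound. Allow four weeks for ordering and validation, leaving six for replicates and writing. Freeze control cells early and use 3% oxygen if available, since they will senesce while the knockouts keep growing. Normalize each pool to its own vehicle and account for growth rate.

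If editing fails, use a validated lentiviral p53 shRNA. It is also worth asking a neighboring lab now for Trp53-null MEFs with littermate controls.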